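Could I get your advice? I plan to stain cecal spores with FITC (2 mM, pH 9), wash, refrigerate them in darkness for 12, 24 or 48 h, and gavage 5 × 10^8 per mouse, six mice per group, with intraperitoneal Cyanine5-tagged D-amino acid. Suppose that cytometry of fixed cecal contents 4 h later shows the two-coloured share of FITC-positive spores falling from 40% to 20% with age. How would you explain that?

My first thought is whether the FITC fades in storage. But it is covalently attached, and two days in the cold and dark should cost little signal. Besides, you are scoring only FITC-positive spores, so any that became undetectable would leave both numerator and denominator. Halving the ratio would require substantial loss specifically from spores destined to germinate, which is unlikely here.

That leaves the Cy5 signal, which reports new wall synthesis, with the same dose and time in the gut for every group. The likeliest explanation is that these stained spores lose readiness to germinate during refrigeration, so about half as many reach outgrowth within 4 h.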